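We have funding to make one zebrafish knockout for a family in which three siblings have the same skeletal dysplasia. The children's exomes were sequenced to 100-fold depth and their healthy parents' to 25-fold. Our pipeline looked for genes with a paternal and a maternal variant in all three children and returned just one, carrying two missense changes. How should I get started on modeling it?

Your parental exomes have a quarter of the children's depth, so an uncalled carrier allele could have eliminated a better gene. Before ordering fish, rebuild the list exome-wide from genes where all three children share two rare heterozygous coding or splice-region variants. Only then bring in the parents, for phasing and ranking. Wherever neither has a call, look at their raw alignments, especially beside repeats. Alternate reads like the children's argue for inheritance, and too few reads cannot exclude it. Confirm the strongest pair and its segregation by Sanger sequencing, then model that gene.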